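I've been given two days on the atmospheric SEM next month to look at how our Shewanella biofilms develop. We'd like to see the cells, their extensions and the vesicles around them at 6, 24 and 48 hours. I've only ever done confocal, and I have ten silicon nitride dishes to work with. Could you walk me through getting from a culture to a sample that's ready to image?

I'd grow the biofilms directly on the windows, fix them in place, stain with heavy metals and image them wet. Include a membrane counterstain, because Nanogold outlines cells and filaments but can leave vesicles indistinct. Use three dishes per time point and the tenth for an advance staining trial. The beam enters from below, so you'll see only the bottom few micrometers, even at 48 hours.

- Grow an overnight culture in LB at 30 °C, wash, and dilute to an OD600 of about 0.05 in your usual biofilm medium. Defined lactate medium is a good choice, and oxygen limitation encourages extensions.
- Add 2 to 3 mL per sterile dish and incubate without shaking in a humid box. Stagger inoculations so that all finish two days before your session.
- Fix before rinsing, gently adding buffered glutaraldehyde to 2.5% final for 30 minutes at room temperature, because extensions break easily. Rinse and store in buffer at 4 °C.
- Quench with 50 mM glycine, rinse, and apply positively charged Nanogold at about 3 to 6 µM for 20 to 30 minutes. It binds the negatively charged cell surfaces.
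- Wash with water, apply gold enhancer for about 5 to 10 minutes, and wash again. Set the time on your trial dish and keep it constant.
- Counterstain in a hood (modified NCMIR staining). Wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4, then apply 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
- Follow with filtered 1% thiocarbohydrazide for 20 minutes to anchor more osmium, 2% aqueous osmium for 30 minutes, 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for 2 minutes. Wash with water before and after each to avoid precipitates.
- Cover with 10 mg/mL glucose to limit beam damage. Start at 30 kV, focusing beside the area you want to record.

If the trial shows few vesicles, check by negative-stain TEM before trusting the count.

Always pipette against the dish wall, and never touch the window or let it dry. Rehearse on glass-bottom dishes by confocal with FM 4-64 to confirm that your conditions produce extensions. Add poly-L-lysine only if attachment is poor, since it can alter development.

On day one, image one dish from each time point, leaving the evening for restaining and day two for replicates.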